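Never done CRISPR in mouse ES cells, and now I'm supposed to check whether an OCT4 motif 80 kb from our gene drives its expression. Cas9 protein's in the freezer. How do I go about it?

I'd delete the motif with Cas9 and two flanking guides, then measure your gene's expression in several independent clones. First check published ES cell OCT4 ChIP-seq and H3K27ac tracks, because most motifs aren't bound and an unmarked site is a poor bet.

Use CRISPOR to choose guides that remove roughly 30 to 60 bp, sparing neighbouring motifs where possible, and order them as modified synthetic sgRNAs. Design a second pair to remove the whole enhancer, which tells you whether the element matters at all. Check the guides against your strain's sequence, and make sure your Cas9 has a nuclear localisation signal.

For about 200,000 cells in a 20 µl nucleofection, incubate 40 pmol Cas9 with 50 to 100 pmol total sgRNA for 15 minutes at room temperature, then use the manufacturer's mouse ES programme. Lipofection with CRISPRMAX is a reasonable alternative without a nucleofector. After two or three days, PCR across the site in the pool, and try other guides if there's no deletion band.

Plate 1,000 to 2,000 cells per 10 cm dish and pick 48 to 96 colonies about a week later. Genotype and sequence them, keeping at least three homozygous clones per deletion and three unedited clones. A larger deletion can remove a primer site and make a clone look homozygous, so confirm with a longer PCR or copy-number qPCR.

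Run RT-qPCR for your gene alongside Pou5f1 and Nanog, since differentiation can mimic an enhancer effect. Allow six to eight weeks overall. If you have F1 hybrid cells, allele-specific expression in heterozygotes is even better, because the intact allele controls for clonal variation.

If the motif deletion lowers expression, confirm it with a precise substitution using an oligo donor, plus OCT4 ChIP-qPCR. If only the whole deletion does, other sites sustain the enhancer. If neither does, a redundant enhancer may be compensating, and a wild-type versus mutant luciferase assay will show whether the motif contributes any activity.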